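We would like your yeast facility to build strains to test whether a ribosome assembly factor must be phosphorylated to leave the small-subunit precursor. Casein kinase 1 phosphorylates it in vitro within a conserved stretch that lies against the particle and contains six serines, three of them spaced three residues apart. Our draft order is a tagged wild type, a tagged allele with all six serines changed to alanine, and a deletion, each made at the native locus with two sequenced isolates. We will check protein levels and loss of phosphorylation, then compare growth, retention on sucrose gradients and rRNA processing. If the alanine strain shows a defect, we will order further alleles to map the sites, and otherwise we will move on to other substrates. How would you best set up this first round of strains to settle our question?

Because you will move on if the alanine strain looks normal, this round has to give a negative result you can trust. Native expression and your protein measurements cover dosage, two sequenced isolates make stray mutations an unlikely explanation, and the deletion shows what losing the factor looks like. The tag is shared by both alleles, but it could itself loosen binding or impair function, narrowing the difference between them.

The alanines raise a larger problem. They prevent phosphorylation, but they also remove six hydroxyl groups from a conserved surface lying against the particle, where serines may form hydrogen bonds with RNA or protein. Your hypothesis is that phosphates release the factor by weakening that contact. What if six alanines weaken it too?

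The factor might then bind well enough to do its job, yet leave without the kinase. Protein levels would be normal, phosphorylation would be gone, and growth, gradients and rRNA processing could all look like wild type. Every check would pass, and you would abandon a real substrate. The smaller alleles that could expose this would never be ordered.

The spacing suggests a less disruptive allele. Casein kinase 1 favours a serine three residues after a phosphorylated one, so your three regularly spaced serines are the likeliest targets. Changing only those should break that relay while preserving more of the surface. The other three might serve as backup sites, so the six-alanine allele is still useful. I cannot say that weakened binding is more likely than not, but one more construct costs little beside wrongly closing the project.

I would build your three strains plus that tagged three-alanine allele now, with two isolates each, and run the untagged parent alongside to check the tag. Retention with a processing defect in either mutant would support your hypothesis, even if the other looks normal, though it would not alone prove that the missing phosphate is responsible. Move on only if both mutants and the tagged wild type behave normally.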